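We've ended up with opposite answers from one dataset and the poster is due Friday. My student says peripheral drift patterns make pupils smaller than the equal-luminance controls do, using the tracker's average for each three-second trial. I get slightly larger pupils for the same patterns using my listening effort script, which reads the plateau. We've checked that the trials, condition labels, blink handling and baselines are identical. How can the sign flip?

Most likely you're both right, and are measuring different parts of the response. Motion illusions can trigger a brief constriction even at equal mean luminance, starting around 350 to 500 ms and deepest around one second. If slightly larger pupils follow, the three-second average comes out smaller while the plateau, which skips the dip, comes out larger.

Plot both conditions and their difference over time, and look for a crossover. Then set your script to average the full three seconds. If it matches your student's result, you've found the cause.

If the curves don't cross, check how your script finds the plateau. If it searches for a maximum or flat stretch, it may pick different times in each condition or favour the noisier one, so use a fixed window. If the full averages still disagree, compare one trial by hand, since the tracker may average only fixations, or use area where you use diameter. Recompute both measures from the same exported samples.

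For Friday, lead with the full three-second mean, since discarding the dip as light reflex loses part of the effect. Show the time courses with a confidence band on the difference, and report early and late windows (say 0.3 to 1.5 and 2 to 3 seconds) and the initial slope (roughly 400 to 650 ms) as exploratory. Check that the small late difference is distinguishable from zero, and avoid calling it effort or arousal, because the pupil may still be recovering from the constriction.

The dip may partly reflect seeing motion, but that's uncertain. Before claiming it, check that your controls match in contrast, colour and spatial frequency, and if you have ratings, compare people who did and didn't see the same pattern move.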